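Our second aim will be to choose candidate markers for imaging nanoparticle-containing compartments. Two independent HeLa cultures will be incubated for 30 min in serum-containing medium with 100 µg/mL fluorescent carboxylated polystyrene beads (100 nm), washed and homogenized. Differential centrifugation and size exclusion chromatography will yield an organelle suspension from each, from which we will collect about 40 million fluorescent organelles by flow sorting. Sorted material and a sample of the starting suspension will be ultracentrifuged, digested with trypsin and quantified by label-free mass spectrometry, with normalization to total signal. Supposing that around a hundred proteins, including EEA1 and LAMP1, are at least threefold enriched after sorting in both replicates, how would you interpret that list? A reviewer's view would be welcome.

The reference sample is the same bead-exposed suspension that enters the sorter. Any change in protein abundance caused by exposure is therefore present on both sides of the ratio and cannot itself create threefold enrichment. Thirty minutes also allows little new protein synthesis, and proteins recruited to bead-containing organelles are just what you want to find.

I would read the list as proteins preferentially associated with nanoparticle-containing compartments. EEA1 and LAMP1 suggest a mixture of early endosomes and late endosomes or lysosomes, consistent with endocytic trafficking over this period. It is a sound set of candidate markers. Take those with strong, consistent enrichment and good antibodies forward to colocalization imaging.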